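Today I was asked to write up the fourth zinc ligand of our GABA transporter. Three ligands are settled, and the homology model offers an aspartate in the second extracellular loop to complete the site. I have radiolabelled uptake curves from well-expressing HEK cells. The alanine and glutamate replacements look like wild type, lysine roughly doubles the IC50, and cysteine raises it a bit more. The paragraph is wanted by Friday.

I can't call this the fourth ligand when deleting its carboxylate costs nothing. Leaning on lysine and cysteine won't help, since a distant charge or a newly made thiol contact could explain those shifts. I'll write that the side chain is unnecessary and the contact questionable, allowing that three ligands might suffice. Next I'll revisit the loop alignment, make alanine mutants of the other nearby carboxylates, and look up their distances to zinc in any metal-bound structures. Reports from other labs conflict, so I need those checks before committing either way.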